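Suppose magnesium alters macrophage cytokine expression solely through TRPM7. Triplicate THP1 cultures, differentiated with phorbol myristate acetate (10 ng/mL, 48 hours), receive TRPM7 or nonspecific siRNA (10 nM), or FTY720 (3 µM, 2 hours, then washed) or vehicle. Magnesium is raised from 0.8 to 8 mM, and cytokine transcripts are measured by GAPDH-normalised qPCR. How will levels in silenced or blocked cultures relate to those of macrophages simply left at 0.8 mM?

Let's draw three states: working TRPM7 at 0.8 mM, working TRPM7 at 8 mM, and inhibited TRPM7 at 8 mM. The first and third match only if inhibition removes the extra response and leaves the baseline alone.

But TRPM7 is already active at 0.8 mM. It supplies magnesium, conducts calcium and zinc, and carries a kinase, all of which can influence cytokine transcription. Losing that basal activity could plausibly shift transcripts as much as adding magnesium does. Our premise says that magnesium needs TRPM7, which leaves these other functions in play.

We also have two imperfect tools. Silencing leaves residual channels, while FTY720 block may fade after washing, and retained drug can affect PP2A and sphingosine-1-phosphate signalling. The two treatments therefore needn't agree.

So we expect a blunted magnesium response, but no reliable return to untreated levels. With strong inhibition, transcripts supported by TRPM7 will probably fall below the ordinary 0.8 mM level, and those it restrains may rise above it, although each gene's offset needs measuring. We should run both siRNAs, FTY720 and vehicle at both concentrations. With complete inhibition, cultures at 8 mM should match identically inhibited cultures at 0.8 mM.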